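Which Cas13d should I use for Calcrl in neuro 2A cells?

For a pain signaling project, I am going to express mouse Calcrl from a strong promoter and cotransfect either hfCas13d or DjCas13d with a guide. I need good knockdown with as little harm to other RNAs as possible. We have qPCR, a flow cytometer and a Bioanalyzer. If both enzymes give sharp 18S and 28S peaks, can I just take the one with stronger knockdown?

No, because sharp peaks are what you would usually get from both, however different their effects. With a plentiful target, DjCas13d dysregulates hundreds of genes without breaking up rRNA, whereas hfCas13d affects far fewer. This hidden disruption occurs in neuro 2A cells too, although the intactness of their rRNA has not been put into numbers. hfCas13d can even produce the uglier trace, but that has been seen with just one guide.

Since you are overexpressing Calcrl, rank the enzymes by what they do to a fluorescent protein that the guide does not target.

1. Use equal amounts of enzyme plasmid and include mCherry in every well. Linking it to the enzyme through 2A works. A separate mCherry plasmid is also an option, with only a single guide's worth of support.
2. Pair each enzyme with the Calcrl guide and, in parallel wells, a non-targeting guide.
3. At 48 hours, check Calcrl by qPCR and read mCherry on the cytometer.
4. For each enzyme, calculate loss as 1 − (mCherry with the Calcrl guide ÷ mCherry with the non-targeting guide). Compare how large the losses are, because some guides make hfCas13d dim the reporter as well.
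5. Before describing the winner as clean, run RNA-seq on three targeting and three non-targeting replicates, at around 25 million reads each.

If you also want to compare knockdown at similar protein levels, try 3.5-fold less hfCas13d plasmid, make up the mass with filler DNA and check by western blot. It is an open question whether the collateral ranking survives that adjustment.

Is the reporter guaranteed to find you a clean enzyme? No. Its ranking agrees with RNA-seq for overexpressed targets, but the better of two enzymes may still do harm with your guide. Provided both suppress Calcrl well enough, take forward the one that preserves more mCherry, and commit to it once sequencing agrees.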